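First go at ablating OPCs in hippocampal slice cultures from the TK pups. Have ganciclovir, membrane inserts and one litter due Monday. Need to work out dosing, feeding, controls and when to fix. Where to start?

Start with a small dose pilot, culturing 350 µm slices from P6 to P8 pups for a week before treatment. Keep pups separate and genotype each.

- Put three or four slices on each insert over 1 ml of medium (50% MEM, 25% horse serum, 25% HBSS, plus glucose and glutamine) at 35°C in 5% CO2.
- Feed the next day, then every two days.
- Try 0, 1, 10 and 50 µM ganciclovir, fresh at each feed, spreading each pup's slices across doses.
- Include TK-negative littermates with vehicle and the top dose.
- Fix after 1, 3 and 7 treatment days in 4% PFA for an hour, and stain for PDGFRα/Olig2, NeuN and Iba1.

Choose the lowest effective dose that spares neurons. Save some slices for a week's washout, since survivors repopulate quickly.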